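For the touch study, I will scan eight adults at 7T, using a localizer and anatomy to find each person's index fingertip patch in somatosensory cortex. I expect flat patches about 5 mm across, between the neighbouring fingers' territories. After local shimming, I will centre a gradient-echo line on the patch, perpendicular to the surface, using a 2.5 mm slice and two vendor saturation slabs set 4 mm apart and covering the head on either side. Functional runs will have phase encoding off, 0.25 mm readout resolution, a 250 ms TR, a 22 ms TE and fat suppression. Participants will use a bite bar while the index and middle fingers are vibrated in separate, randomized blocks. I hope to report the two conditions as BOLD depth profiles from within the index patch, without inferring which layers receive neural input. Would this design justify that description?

A line measuring 2.5 by 4 mm has a diagonal of about 4.7 mm, so it only just fits a 5 mm patch. The bite bar should limit movement, and flat cortex crossed perpendicularly makes the 0.25 mm samples meaningful as depths. Draining veins will weight the gradient-echo response towards the surface, but I can accept that because I am claiming only a BOLD profile.

Will the signal really come from that rectangle? Slice selection sets the 2.5 mm dimension, while the 4 mm depends entirely on saturation. For a given pulse shape, a slab's edge broadens in proportion to its thickness, and mine must be many centimetres thick. If an 80 mm slab had a transition one tenth of its width, that edge would span 8 mm, twice my gap. Uneven transmit fields at 7T will also leave some distant tissue incompletely suppressed. With phase encoding off, everything surviving across the slice is summed into my line, and fat suppression removes none of the brain's contribution.

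Unresponsive tissue would mainly dilute the percentage change in both conditions. The tissue under the slab edges, however, may include the middle finger's territory, which one of my conditions deliberately drives. Even partly saturated, it could rival the weak middle finger response inside the index patch. I would see a convincing, repeatable depth profile and attribute it to the wrong cortex. Neither randomizing blocks nor averaging eight people would remove it, because it follows the stimulus.

I am fairly confident that the effective line will be wider than prescribed, though I cannot tell by how much without measuring it. The design therefore does not yet justify “within the index patch”. Before the main study, I will pilot the same slabs and timing with phase encoding on, overlay the surviving signal on the finger maps, and sum the contributions inside and outside the patch at each depth. Unless the outside share is too small to explain a middle finger response, I will describe the profiles as centred on the index patch, with contributions from neighbouring cortex.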